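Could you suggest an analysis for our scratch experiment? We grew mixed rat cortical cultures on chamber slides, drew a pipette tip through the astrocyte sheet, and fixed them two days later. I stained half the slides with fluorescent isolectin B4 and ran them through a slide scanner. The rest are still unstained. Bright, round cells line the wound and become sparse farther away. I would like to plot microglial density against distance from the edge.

The sparse region is also the undisturbed region, where microglia are most likely to remain ramified. On an astrocyte sheet, those cells can fade into the lectin background while round, activated ones shine. Your gradient could therefore appear even if microglia were evenly distributed.

Stain the spare slides with rabbit anti-Iba1, starting at 1:800 overnight at 4°C and titrating until fine processes are clear in undisturbed areas. Follow with a Cy5 secondary, a nuclear dye, and FITC-IB4 in calcium-containing buffer. Scan with constant settings and place distance bands without viewing the lectin.

In each band, divide the number of nuclei within Iba1-positive bodies by the band's area. That is your density curve. Separately, plot the proportion of those cells that are round and IB4-bright. The two curves distinguish accumulation from a change in form.

Support for this concern comes from qualitative co-staining, so the size of your error is unknown. Estimate it by marking lectin-positive cells in distant bands before uncovering Iba1 and counting the extra cells.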